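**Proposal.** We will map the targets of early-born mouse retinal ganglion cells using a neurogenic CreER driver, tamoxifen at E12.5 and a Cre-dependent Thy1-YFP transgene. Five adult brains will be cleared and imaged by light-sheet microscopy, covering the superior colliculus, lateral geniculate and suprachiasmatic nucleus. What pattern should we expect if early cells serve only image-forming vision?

**Review.** Your prediction concerns a missing signal, and that signal asks more of a cell than recombination. Candidates unable to meet the extra demand disappear regardless of their real status. Thus enzymes that stamp biotin on adjacent proteins can miss true neighbours that accept it poorly.

Here each ganglion cell type must express your transgene. Expect a dark suprachiasmatic nucleus either if you are right or if its inputs make little YFP. The latter is only a suspicion, but would falsely confirm your hypothesis.

Reporters can conceal tagged populations, as TRE-tdTomato-sypGFP does with main olfactory bulb mitral cells. Please establish that yours shows suprachiasmatic axons with a driver covering all ganglion cells, then repeat the same E12.5 induction with a reporter at a different locus.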